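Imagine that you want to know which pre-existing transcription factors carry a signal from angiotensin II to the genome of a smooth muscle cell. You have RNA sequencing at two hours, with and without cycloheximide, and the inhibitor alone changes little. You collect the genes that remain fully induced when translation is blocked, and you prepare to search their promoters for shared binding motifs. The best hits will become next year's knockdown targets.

Those motifs could point you toward factors made after stimulation, because your list may contain second phase genes that were suppressed early and recovered by two hours. Your inhibitor-only control cannot tell you. So before searching, repeat the comparison when each gene first rises, often around one hour. Divide the linear increase over untreated cells with the drug by the increase without it, and subtract from one. Keep genes that stay below 0.2 from onset. Search those with early values of 0.2 to 0.8 separately, as probable second phase genes.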